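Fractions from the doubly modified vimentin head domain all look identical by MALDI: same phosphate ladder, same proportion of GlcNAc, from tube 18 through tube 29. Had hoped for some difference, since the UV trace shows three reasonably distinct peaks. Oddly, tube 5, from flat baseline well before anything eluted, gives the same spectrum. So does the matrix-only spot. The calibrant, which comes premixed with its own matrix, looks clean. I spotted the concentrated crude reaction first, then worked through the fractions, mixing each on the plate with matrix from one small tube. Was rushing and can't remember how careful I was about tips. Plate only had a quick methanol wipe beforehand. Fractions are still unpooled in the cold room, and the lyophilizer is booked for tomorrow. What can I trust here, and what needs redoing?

Redo all the fraction spectra, since signal in the matrix-only spot means contamination. Most likely a tip carried crude into the matrix tube, with plate residue the runner-up. The UV trace and calibration stand, and the fractions are probably fine.

- Clean the plate by the manufacturer's full procedure and make matrix with fresh solvents.
- Spot old and fresh matrix alone. Signal only from the old implicates that tube. Signal from both suggests the plate, so switch plates.
- Once the fresh blank is clean, respot tubes 5 and 18 through 29 with new tips, putting diluted crude last and far away. If tube 5 stays positive, suspect carryover into the tubes and check the peak fractions by analytical HPLC.

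Keep tomorrow's booking, and dry the fractions separately if they're still unassigned.

If clean spectra still show no GlcNAc enrichment, mixed phosphoforms may be masking the sugar's small reversed-phase shift. That's uncertain for vimentin, so test glycosylating and enriching a small batch before phosphorylating.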